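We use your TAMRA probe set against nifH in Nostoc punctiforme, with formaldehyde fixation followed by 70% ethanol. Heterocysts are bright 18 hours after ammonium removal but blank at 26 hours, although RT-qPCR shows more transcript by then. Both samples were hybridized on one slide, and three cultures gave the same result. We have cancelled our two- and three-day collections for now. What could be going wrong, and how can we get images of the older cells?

The likeliest explanation is that newly matured heterocysts are keeping the probes out. Their polysaccharide and glycolipid envelope is completed over roughly this interval, and rising transcript with a working 18 hour sample on the same slide argues against a probe or hybridization fault. The block may be temporary. Anabaena heterocysts can label again by about two days, probably because the envelope gets leakier with age, though N. punctiforme may differ.

To check access, hybridize both ages with an rRNA probe such as EUB338. Bright vegetative cells beside blank heterocysts only at 26 hours would strongly support an access problem. If those heterocysts label well, consider whether slow fixative entry or oxygen exposure during harvesting is letting nifH RNA decay. In that case, add formaldehyde directly to the culture to 4% and fix for 45 to 60 minutes.

For access, split a fixed 26 hour sample four ways. Leave one untreated and give another lysozyme at 1 to 5 mg/ml in Tris/EDTA for 30 minutes at 37 °C. Treat the other two with either methanol for 10 minutes or 0.1% Triton X-100 for 10 minutes before the same digestion. These are starting points, and lysozyme alone may fail because the envelope lies outside the peptidoglycan. Vegetative cells will digest first, so attach filaments to poly-L-lysine slides and carry 18 hour cells through each treatment to reveal RNA loss. Include a no-probe control at each age, since pigments fluoresce in the TAMRA channel and both solvents and differentiation change that background.

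If none works, try brief, mild sonication, accepting some broken filaments. The most direct fallback is to hybridize cryosections a few micrometers thick, which cut through the envelope.

I would reinstate the two- and three-day collections now. Fix them, store them in 70% ethanol at minus 20 °C, and freeze matching pellets for qPCR. Try each first with 70% ethanol alone (one hour at room temperature, 3 to 5 hours at 4 °C, another hour at room temperature), then test your chosen treatment on any that stay blank. Identify mature heterocysts by their thick envelopes in brightfield to distinguish them from new proheterocysts, and report the fraction labeled, since late positives may be an aging subset.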